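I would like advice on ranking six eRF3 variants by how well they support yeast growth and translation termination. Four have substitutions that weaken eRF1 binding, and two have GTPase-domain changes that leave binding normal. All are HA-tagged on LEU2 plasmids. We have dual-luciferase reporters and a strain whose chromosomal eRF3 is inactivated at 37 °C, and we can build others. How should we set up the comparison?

Think first about how you will silence the host's copy, because inactivating a protein need not remove it. Something that can no longer do its job may still tie up its partners. The enzyme OGT, for instance, both cuts the protein HCF-1 and adds sugars to it. An uncuttable site lowers nearby sugar addition, probably by detaining the enzyme, whereas deleting the site barely affects it.

In your strain, heated eRF3 may likewise hold on to eRF1. Plasmid-borne wild type would compete well, but your four weak binders could lose, showing poorer growth and more read-through than they would alone, even at equal expression. Where a protein assembles with itself, the resident can instead conceal defects, so good growers need checking too. Labs' findings differ, so test this for your variants.

Base the ranking on a host with doxycycline-repressible chromosomal eRF3, and confirm depletion with a blot that distinguishes resident from tagged protein. Run identical plasmids in both hosts, including the depleted one at 37 °C, and measure read-through as well as growth. Your GTPase variants should score similarly in both. If only the weak binders recover, competition is the likely explanation. Assign a defect to a variant only when it survives depletion.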